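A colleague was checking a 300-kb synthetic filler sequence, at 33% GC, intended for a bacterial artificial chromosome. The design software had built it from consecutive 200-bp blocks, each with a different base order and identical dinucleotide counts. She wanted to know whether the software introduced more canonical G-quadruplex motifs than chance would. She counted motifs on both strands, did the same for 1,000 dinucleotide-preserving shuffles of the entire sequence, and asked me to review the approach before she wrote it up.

Shuffling a whole sequence misleads when its guanines are concentrated in patches, as they often are over a kilobase or more in natural low-GC genomes. Such patches produce many motifs by chance. Mixing them into the remaining DNA lowers the expected count, and a fair test then requires shuffling within 1-kb windows.

Here, however, every 200-bp block has the same dinucleotide counts. Each kilobase therefore has essentially the composition of the whole molecule, and there are no G-rich regions of that size to erase. Windowed shuffling would draw on the same mixture of bases that she already used. Her comparison is appropriate, and I told her to go ahead.

She should count the shuffles with at least as many motifs as the design, add one, and divide by 1,001 to obtain p. Alongside it belong the raw counts and log2((observed + 0.5)/(shuffled mean + 0.5)), which stays stable when few motifs are expected. Any excess would point to how the software orders bases, without showing that the DNA folds.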